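A crystallographer naturally assumes that a tube of purified protein pairs will still hold pairs next week. With some proteins, however, pairs and single molecules slowly exchange in the refrigerator. The fraction becomes a mixture again and may stop crystallising, although its label is unchanged.

A plant biologist makes a similar assumption when applying the chitin fragment CO8 to roots. Root enzymes chop it into less active pieces within minutes, so the cells appear insensitive. In each case, an outcome is attributed to a starting material that has partly ceased to exist.

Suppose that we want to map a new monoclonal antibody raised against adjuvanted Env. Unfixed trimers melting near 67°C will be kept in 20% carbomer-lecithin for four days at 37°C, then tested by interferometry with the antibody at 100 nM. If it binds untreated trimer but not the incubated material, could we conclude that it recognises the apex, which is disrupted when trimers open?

The incubated Env is being labelled "opened trimer", just as the tube was labelled "pairs" and the root bath "CO8". Four days allow it to become something else. If more than the apex is lost, antibodies to other sites will also fail, and will be wrongly mapped. The resemblance is one of logic only, because neither reversible exchange nor enzymatic cutting is established for Env.

Carbomer-lecithin at 37°C can in fact eliminate detectable binding within three days, despite high thermostability. The CD4-binding-site signal disappears with the apex signal, so this result cannot distinguish them. Saponin complexes are gentler, leaving about half the binding after a week, but that does not make them a way to prepare open trimers.

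Map the antibody by competition with known antibodies on untreated trimer. To interpret any incubated sample, take readings from two hours onward, include reference antibodies to both sites, and run a native gel.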